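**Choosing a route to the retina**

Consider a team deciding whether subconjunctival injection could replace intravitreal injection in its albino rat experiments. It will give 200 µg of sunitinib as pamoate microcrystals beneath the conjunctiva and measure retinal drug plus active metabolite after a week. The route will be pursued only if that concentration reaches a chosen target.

The customary approach is to raise a broad bleb over the sclera, but this sacrifices most of the retinal concentration. In rats, these crystals give about twentyfold lower one-week levels in 100 µL than in 5 µL, enough to make a viable route appear useless. The mechanism is uncertain, but the benefit of the small volume does not depend on resolving it. Use crystals with 50% drug loading, suspend them at 80 mg/mL solids immediately before dosing, and judge the route on a 5 µL injection.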